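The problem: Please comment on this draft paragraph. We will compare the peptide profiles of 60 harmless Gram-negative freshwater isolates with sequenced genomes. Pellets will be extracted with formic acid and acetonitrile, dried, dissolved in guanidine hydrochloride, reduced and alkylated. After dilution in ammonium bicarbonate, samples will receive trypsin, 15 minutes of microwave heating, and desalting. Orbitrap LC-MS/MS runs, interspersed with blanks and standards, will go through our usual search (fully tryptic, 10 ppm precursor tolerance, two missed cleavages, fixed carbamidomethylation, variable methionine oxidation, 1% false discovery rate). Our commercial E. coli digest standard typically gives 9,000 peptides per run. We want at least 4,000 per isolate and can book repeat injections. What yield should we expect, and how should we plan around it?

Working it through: Getting 4,000 when the standard gives 9,000 sounds comfortable, but that standard arrives already digested. It vouches for the instrument and the search. The forecast assumes that our preparation also produces mostly unmodified, fully tryptic peptides, and we haven't measured that.

How might it fail? Database mismatch goes away if we search each isolate's own genome. Gram-negative cells should open readily in formic acid and acetonitrile. That extraction does, as I know it, favour small, abundant, basic proteins, which could narrow coverage, though several hundred proteins could still supply our target. Concentrated formic acid can also formylate proteins, which our search would miss, but brief, cool exposure limits this, and the acid is removed before microwaving. That also makes extensive acid cleavage unlikely.

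The digestion bothers me more. Guanidine is diluted but stays in the tube, and trypsin is inhibited by it at concentrations where urea would be tolerated. The final concentration isn't given. We then allow only fifteen minutes, at an unspecified temperature, and heat plus denaturant could inactivate the enzyme. We could end up with plenty of long fragments carrying three or more missed cleavages. The chromatogram would look busy and the standards would pass, yet the search would exclude those fragments. Repeat injections would mostly sample the same unsearchable material.

Against that, rapid digestion can work well with enough dilution and enzyme, so failure is only a risk. Still, combined with a selective extract, it makes me expect well below 9,000, and I think falling short of 4,000 for many isolates is more likely than not. I couldn't defend a tighter number.

So I would take the promised yield out of the paragraph and first run three diverse isolates, splitting each extract between the drafted digestion and an overnight one at 37 °C with guanidine near 0.1 M. Search that pilot with relaxed cleavage rules and variable formylation to see where identifications are being lost. Let those counts set the protocol and forecast for all sixty, and leave the repeat injections unbooked for now.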